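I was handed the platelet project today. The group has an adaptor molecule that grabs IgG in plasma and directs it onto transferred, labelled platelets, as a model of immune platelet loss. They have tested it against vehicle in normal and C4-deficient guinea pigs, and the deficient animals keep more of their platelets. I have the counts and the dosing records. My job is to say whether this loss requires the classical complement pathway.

These counts arise from complexes that each animal builds with its own IgG. My deficient animals might simply build poorer ones, even at equal total IgG, because subclass matters.

I will give both strains, vehicle controls too, one polyclonal IgG batch before challenge, piloting the dose because I have none established for guinea pigs. Then I will compare 1 − (treated recovery / mean vehicle recovery) between strains, with a confidence interval. A surviving gap makes C4's involvement more credible. If it closes, I will write "not required under these conditions".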